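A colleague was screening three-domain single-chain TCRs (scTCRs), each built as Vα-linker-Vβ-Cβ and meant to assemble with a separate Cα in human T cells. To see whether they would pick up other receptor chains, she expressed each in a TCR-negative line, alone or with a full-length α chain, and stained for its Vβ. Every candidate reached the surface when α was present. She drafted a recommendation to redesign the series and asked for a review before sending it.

The recommendation is premature. Nearly any lone α chain rescues such a construct in TCR-negative cells, because neither has another partner. In the intended cells, β chains capture α and the supplied Cα competes for the scTCR. Competition can lower the signal severalfold, so rejection should depend on the mispairing that survives it.

She should first make a silenced version of each candidate with a CDR3α point mutation, checking that with Cα it reaches the surface but no longer binds multimer. If the intact parental α restores binding, its Vα has replaced the construct's own, an exchange that could create new specificities. An unsilenced construct can bind just by borrowing Cα.

Both versions then go into these mixtures, in replicate:

1. Express the scTCR alone for background.
2. Add Cα for intended assembly.
3. Add α alone for uncontested rescue.
4. Add α and full-length β for mispairing under competition.
5. Add α and Cα, with and without β, for surviving intended binding.

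She needs the parental α, several unrelated human α chains, and a nonparental β from another Vβ family. Mouse or murinized α chains exaggerate pairing with mouse Cβ.

She should read the construct's Vβ and cognate multimer. CD3 cannot identify mispairing once ordinary αβ receptors form, nor can Vβ once Cα is supplied. A convenient Vβ fluorescence index is (mixture 4 − mixture 1)/(mixture 2 − mixture 1). It is unvalidated and has no cutoff, so differences must be judged against replicate variation. Good candidates combine a low index, little restored binding and strong unsilenced binding in mixture 5.

Finally, she should compare the silenced construct plus parental α against the silenced construct plus Cα in primary T cells. Functional tests need both titrated peptide and processed antigen, since saturating peptide magnifies the effect. Persistent mispairing warrants trying a disulfide between Vα and the linker's C-terminal end before dropping a candidate. The approach rests on thin evidence from constructs with mouse constant domains and does not establish clinical safety.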